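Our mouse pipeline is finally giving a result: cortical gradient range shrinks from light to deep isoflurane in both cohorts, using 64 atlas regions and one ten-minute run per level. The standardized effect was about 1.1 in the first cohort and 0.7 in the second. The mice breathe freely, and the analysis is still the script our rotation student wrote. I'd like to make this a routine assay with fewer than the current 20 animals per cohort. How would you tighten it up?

I'd start with the script, since reanalysis costs no animals. Check the threshold and kernel. Keeping the usual top 10% leaves only six connections per region, which can make gradients unstable, and the usual normalised-angle kernel may flatten state differences. Try keeping 10%, 50% and 90% with both normalised angle and cosine, checking that every affinity graph stays connected. Any gain in mice is uncertain, so report standardised effects for all six. Align to one fixed reference, and compare range with the standard deviation of gradient scores. Choose settings by split-half repeatability of the light-to-deep change in one cohort, confirm in the other, then freeze the code.

Next, control breathing. Deep isoflurane raises CO2 and lowers blood pressure, so some of your effect could be vascular. Record respiration and oxygen saturation, hold temperature at 37 °C, and ventilate if you can, at least in a validation subset. Check motion at the light level, and compare results with and without global signal regression, since burst suppression can dominate deep runs.

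Collect two ten-minute runs per level, allowing 10 to 15 minutes after each change, and counterbalance the order. If repeat runs disagree, more scanning will help, whereas if they agree and mice differ, it will save few animals.

Your two effect sizes are compatible, but plan on 0.7. Assuming these are paired effects, 80% power at two-sided 5% needs about 19 mice, falling to 12 at 0.9. I'd keep 20 for one cohort on the improved protocol and cut only once the standardised effect rises. Comparing the effect between groups will need more.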